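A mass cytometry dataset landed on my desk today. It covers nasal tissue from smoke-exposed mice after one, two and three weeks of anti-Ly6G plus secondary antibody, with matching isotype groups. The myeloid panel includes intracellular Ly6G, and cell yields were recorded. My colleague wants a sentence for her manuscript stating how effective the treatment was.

These events come from tissue housing both Siglec-F+ and Siglec-F− neutrophils, and weeks of antibody can deplete the first more steadily. Merging their clusters would hide that, with metal tags just as with fluorophores.

I will keep them apart, convert frequencies to cells per nose, and compute 100 × (1 − treated mean / same-week control mean) for each. Her sentence must name which subset fell and when, because that defines what she tested. Findings elsewhere vary, so I will check all three weeks before asserting any difference.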